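Two pellets come from spinning ground, infected leaves first at medium speed and then at high speed. Small transport vesicles belong in the second, so researchers seek captured pathogen proteins there. Most of the recoverable signal, however, comes from the first, probably because the vesicle coat used as a handle persists on larger compartments.

An overlooked layer also troubles chemists who extract soap-like molecules from bacterial cultures. With too much or too little acid, a band forms between water and solvent, probably trapping product, and the solvent yields too little. The mechanisms differ, but each procedure gathers material from where it ought to be and misses what lies elsewhere.

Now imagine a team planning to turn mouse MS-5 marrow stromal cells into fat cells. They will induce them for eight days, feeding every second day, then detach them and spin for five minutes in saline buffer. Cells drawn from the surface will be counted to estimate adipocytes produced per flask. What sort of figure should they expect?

The surface is where fat cells ought to be, just as the fast pellet and the solvent were the expected addresses. Any adipocytes at the bottom will be missed, so the figure is a lower bound. It could approach zero even in a well-differentiated flask.

How far it falls short cannot be deduced, because cultured adipocytes sometimes float and sometimes sink, and no one knows why. Mouse C3H10T1/2 cultures can form a floating layer. Yet OP9, another mouse marrow line, pellets at all stages after six days of induction, including many cells wider than 35 µm.

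The team should hold back an unspun sample and examine surface, supernatant and pellet before discarding any. Adipocyte counts from these fractions should add up to the total estimated from that sample, while free lipid would suggest rupture. They can then harvest and wash whatever cell layer floats, and recover sunken adipocytes by gentle sorting for size.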